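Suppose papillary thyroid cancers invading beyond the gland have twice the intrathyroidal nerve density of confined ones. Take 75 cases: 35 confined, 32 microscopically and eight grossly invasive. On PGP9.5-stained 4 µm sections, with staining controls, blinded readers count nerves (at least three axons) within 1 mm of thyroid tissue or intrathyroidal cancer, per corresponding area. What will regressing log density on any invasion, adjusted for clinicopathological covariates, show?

Let's draw the gland with a tumour pushing out of it. A grossly invasive cancer could engulf existing outside nerves and look richly innervated. But we count only near thyroid tissue or intrathyroidal cancer, which excludes most of that territory. Also, just eight of our 40 invasive cases are gross. To create a twofold difference in geometric means alone, they would need about 32-fold inflation. Even doubling their counts would raise the group estimate by only about 15%, so engulfment is unlikely to drive the result.

Then we ask whether sparse nerves in thin sections make the counts too noisy. If we assume a rough standard deviation of 0.8 to 1 in natural log density, groups of 35 and 40 give a standard error of about 0.19 to 0.23. A doubling is around three standard errors. Correlated covariates such as tumour size will widen that error, but it must reach about 0.35 before the expected effect loses significance. Any zero counts will need handling before we take logs.

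We should therefore see a positive invasion coefficient near 0.69 on the natural log scale, meaning roughly twice the density, and probably statistically significant. Adjustment may shrink it somewhat if covariates share the association, while dropping the eight gross cases should leave it similar.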